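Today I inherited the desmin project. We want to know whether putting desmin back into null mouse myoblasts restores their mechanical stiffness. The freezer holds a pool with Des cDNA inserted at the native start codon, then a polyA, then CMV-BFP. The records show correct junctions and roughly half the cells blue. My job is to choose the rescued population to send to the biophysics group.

The natural first move is to send the blue cells, but they might lack desmin entirely. CMV drives BFP independently and could suppress the native promoter, polyA notwithstanding. This risk is poorly mapped across genes, so I will immunostain the pool beside null and wild-type myoblasts. The desmin-positive fraction, minus background, divided by the blue fraction should approach one. If it is near zero with good integration, sorting cannot help. I would then need desmin without its stop codon joined through P2A to BFP, with no added promoter, and another stain.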